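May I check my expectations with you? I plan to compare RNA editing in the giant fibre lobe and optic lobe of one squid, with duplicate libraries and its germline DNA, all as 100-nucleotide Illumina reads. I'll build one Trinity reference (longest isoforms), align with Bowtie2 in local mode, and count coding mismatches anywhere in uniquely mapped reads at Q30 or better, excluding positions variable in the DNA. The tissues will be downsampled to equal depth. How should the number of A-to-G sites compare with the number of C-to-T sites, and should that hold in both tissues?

ADAR enzymes convert adenosine to inosine, which is sequenced as guanosine, and squid nervous tissue edits coding sequences exceptionally heavily. No comparable C-to-U activity is expected, so C-to-T calls mainly measure background. The animal's own DNA removes most inherited variants wherever its coverage is adequate.

Read ends could contribute false mismatches through priming errors or misalignment at splice junctions, and Q30 filtering would not remove these. However, a transcript reference already has its exons joined, and local alignment clips many poorly matching ends. The remaining errors spread across substitution types. To obscure the result, they would have to create tens of thousands of sites per type, which is unlikely when calls need several supporting reads. They could lower the ratio or contaminate weak calls, but should not erase the excess.

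A-to-G sites should therefore greatly outnumber C-to-T sites in both the giant fibre lobe and the optic lobe. Roughly, expect tens of thousands of A-to-G sites at good depth and an excess of around tenfold or more, depending on calling thresholds. Score substitutions on the coding strand, since editing appears as T-to-C on reversed contigs. Individual sites and editing levels may differ between tissues, but the strong excess should hold in each.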